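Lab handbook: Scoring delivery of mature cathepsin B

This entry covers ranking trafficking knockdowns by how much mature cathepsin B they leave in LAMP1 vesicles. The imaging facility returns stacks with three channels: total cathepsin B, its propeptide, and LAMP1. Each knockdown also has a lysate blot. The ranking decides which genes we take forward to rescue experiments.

1. Before scoring, find cells with precursor but no mature band on a reducing blot. They test whether "total minus propeptide" measures maturation, since a propeptide hidden in fixed cells also scores as mature. Inhibitor treatment alone is insufficient because processing can persist.
2. Stain and image them identically to the knockdowns, so that differences are comparable.
3. For both antibodies, measure cytoplasmic punctateness (100 × standard deviation / mean intensity, summed stacks, nucleus excluded) and three-dimensional Pearson correlation with LAMP1. Average at least three independent cultures to cover culture variation.
4. If the antibody gap persists in the control, or no control exists, do not rank by subtraction. You could be ranking epitope accessibility. Leave the form unassigned and rank from blots of isolated vesicles.
5. If the gap accompanies cleavage only, confirm it with vesicle blots before ordering rescue constructs, because the staining is indirect.
6. Check both antibodies in knockout cells. Evidence for masking is limited, and off-target staining can look similar.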